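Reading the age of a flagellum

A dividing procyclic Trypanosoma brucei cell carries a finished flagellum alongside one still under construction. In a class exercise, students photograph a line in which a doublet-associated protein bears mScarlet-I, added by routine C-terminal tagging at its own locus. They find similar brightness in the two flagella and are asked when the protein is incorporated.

Fluorescence reports the timing of the fusion, which may differ from that of the native protein. Limited evidence shows that C-terminal tagging can make a late protein look early while preserving its location, perhaps by replacing the regulatory 3′ UTR or upsetting protein interactions.

Before answering, examine an N-terminal mScarlet-I line with the original 3′ UTR. In each line, divide the posterior, new flagellum's background-subtracted intensity per micrometre by the old flagellum's. Values near one throughout growth in both lines support addition during assembly. Conflicting values call for a tag-free check, such as antibody staining.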